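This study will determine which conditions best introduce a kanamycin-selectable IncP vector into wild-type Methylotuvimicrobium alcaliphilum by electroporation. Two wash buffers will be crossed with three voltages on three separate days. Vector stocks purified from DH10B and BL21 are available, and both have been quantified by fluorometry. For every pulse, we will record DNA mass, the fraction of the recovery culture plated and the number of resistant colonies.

The primary analysis will use only DNA from DH10B, a Dam⁺ Dcm⁺ host. BL21 lacks Dcm methylation, without which transformation can fail entirely and conceal differences between settings. Because this expectation rests on sparse evidence and host genotypes, we will compare the stocks separately at one setting.

Conditions will be ranked by colonies / (micrograms × fraction plated), with PCR confirmation and no-DNA controls. Uniformly low yields will prompt testing of a recipient cured of its native plasmid, which may obstruct IncP establishment by either electroporation or conjugation.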